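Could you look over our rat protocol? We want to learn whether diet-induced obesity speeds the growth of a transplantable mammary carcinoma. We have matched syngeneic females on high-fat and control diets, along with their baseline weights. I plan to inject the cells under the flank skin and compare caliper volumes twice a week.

Add mammary fat pad groups, because location can determine whether a host effect appears. In mice, the same breast line can expose strain differences only subcutaneously and a stromal gene's influence only in the fat pad. Whether obesity in rats behaves similarly needs checking, so pilot both sites to set timing and numbers.

Then randomize rats within each diet between sites, using one cell preparation and dose. Fit log volume against diet, site, time and their interactions, with rat as a random effect, and test diet by site. If the diets look alike somewhere, confine that conclusion to that site.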